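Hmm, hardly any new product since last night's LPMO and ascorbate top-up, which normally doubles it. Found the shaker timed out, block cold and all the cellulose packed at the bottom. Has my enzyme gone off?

Probably not. A cold block and settled cellulose are enough to explain a flat night, since the reaction slows sharply on cooling and needs mixing for substrate contact and oxygen. Cooling itself won't have harmed the enzyme.

Resuspend the pellet thoroughly, take a baseline sample, and restart at your usual temperature and speed with the timer set to continuous. Sample again after three or four hours. If product is climbing at about the normal rate, carry on and add the lost time to the run. Hold off on another full top-up, because there may be plenty of ascorbate left and an excess can damage the enzyme.

If it's still flat, the ascorbate may have oxidised overnight, or the LPMO may have been inactivated while sitting reduced above the pellet, with little cellulose to protect it. Take three small, well-mixed portions, and give one enzyme alone, one fresh ascorbate alone and one both, at your usual doses. Treat the main reaction with whichever works best. Ascorbate can outlast the enzyme, so if enzyme alone does as well as both, leave the ascorbate out.

Note the interruption, and leave this run out of any rate comparisons. If you're just making product, it should still be perfectly usable.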